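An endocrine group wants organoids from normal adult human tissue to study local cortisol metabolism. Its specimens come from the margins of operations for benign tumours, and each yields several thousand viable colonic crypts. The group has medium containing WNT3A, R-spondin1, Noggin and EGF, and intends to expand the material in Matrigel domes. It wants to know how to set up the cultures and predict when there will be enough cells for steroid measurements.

The right format follows from how a harvested cell comes to exist. An organoid can grow from a dividing founder, or it can assemble from cells that meet. Adult adrenocortical cells depend on assembly and have limited capacity to divide. That is probably why they grow adherently in domes and are mostly lost at passaging, and so they are cultured in suspension.

Here the starting material is colonic crypts. These contain self-renewing stem cells, so each can found an organoid where it lies, with the gel providing the basement membrane support it needs. The group should use domes as intended.

Suppose N cells are seeded, a fraction f found organoids, each organoid reaches m cells, and a fraction r survives collection. The harvest is N × f × m × r. Expansion per passage, E, is therefore f × m × r, measured simply as cells recovered divided by cells seeded. No term requires cells to travel through the gel.

1. Suspend the crypts in ice-cold Matrigel, and dissociate a matching aliquot to estimate N.
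2. Place drops of about 50 µL, each holding a few hundred crypts, in a warmed 24-well plate.
3. Let them set at 37°C for about 15 minutes.
4. Cover with complete human colon medium, including Y-27632 for the first two days.
5. Feed every two or three days, and look for closed, enlarging epithelial structures.
6. After seven to ten days, release the organoids in cold medium, fragment them and count a dissociated aliquot to obtain E.
7. Embed the fragments in fresh domes at a split ratio no greater than E.

If E stays steady and everything is replated, p passages give N × E^p cells. Reaching a target T therefore takes log(T/N) divided by log(E) passages, rounded up. Update that estimate for each donor as the counts come in.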